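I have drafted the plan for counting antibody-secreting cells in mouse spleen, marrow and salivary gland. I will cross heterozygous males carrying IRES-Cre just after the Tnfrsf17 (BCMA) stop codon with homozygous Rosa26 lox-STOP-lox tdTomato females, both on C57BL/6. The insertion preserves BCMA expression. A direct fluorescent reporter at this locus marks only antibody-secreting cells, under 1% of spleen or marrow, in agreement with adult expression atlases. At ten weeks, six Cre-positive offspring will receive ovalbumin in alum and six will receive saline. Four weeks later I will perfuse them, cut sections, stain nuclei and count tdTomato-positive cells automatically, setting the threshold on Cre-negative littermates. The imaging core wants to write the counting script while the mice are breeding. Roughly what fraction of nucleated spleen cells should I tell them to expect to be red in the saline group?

Antibody-secreting cells make up under 1% of a resting spleen, but your red cells will match that figure only if nothing else switches on tdTomato. Autofluorescence should add little, since tdTomato is bright and your threshold comes from Cre-negative littermates, which will also reveal any leak through the stop cassette. The direction of your cross helps too. Cre and the reporter come from different parents, so the reporter cannot have recombined in the father's germline.

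What about the time between fertilization and sectioning? The direct reporter shows cells expressing BCMA now. Cre removes the stop cassette permanently, so your mice will show every cell that ever made enough Cre, along with all its descendants. Even brief, weak expression can suffice. The reporter result and the atlases describe adult tissues, and neither tells us whether Tnfrsf17 is briefly active in the early embryo or in the founders of the blood system. Preserving normal BCMA expression offers no protection against that.

If the locus stays silent until B cells become secretory, you should see a few red cells per thousand. If it fires in blood precursors, a large share of ordinary lymphocytes could be red, and if it fires in the first few embryonic divisions, nearly the whole mouse could be. Your Cre-negative controls would look clean in every case. With widespread labelling, any response to ovalbumin would vanish into the background, and a script built to find isolated bright cells would be facing continuous sheets of them.

I cannot tell from these facts which outcome you will get, so I would tell the core that the fraction is unknown and that under 1% is not yet a safe assumption. Section the spleen, marrow and salivary gland of two or three spare Cre-positive pups from the first litter at weaning, and have the core wait for those images before writing the detection step. Sparse red cells would support going ahead, while broad labelling would mean counting with the direct reporter instead.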